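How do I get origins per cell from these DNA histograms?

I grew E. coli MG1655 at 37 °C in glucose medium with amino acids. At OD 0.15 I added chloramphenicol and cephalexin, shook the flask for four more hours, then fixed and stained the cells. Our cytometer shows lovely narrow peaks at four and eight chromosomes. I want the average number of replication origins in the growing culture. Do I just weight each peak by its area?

Weighting gives you chromosomes per cell after chloramphenicol runout. Assuming division stopped and the forks finished, that is an upper bound on origins at drug addition, and it may be roughly a quarter too high.

Chloramphenicol stops translation almost immediately, yet initiation carries on for longer than it does in rifampicin. Some cells that had four origins fire again and end up in your eight peak. The extra rounds finish too, so the peaks stay narrow, and waiting longer cannot help.

For a reportable count, repeat the experiment:

1. Add rifampicin (300 µg/ml) and cephalexin (36 µg/ml) together to exponentially growing cells.
2. Incubate for about four hours, confirming that the peaks are discrete and no longer changing.
3. Compute Σ n·f(n), where f(n) is the fraction of cells with n chromosomes.

Labs have had mixed results on this drug difference, so check it yourself. Split the culture and give the other half chloramphenicol (200 µg/ml) plus cephalexin. The ratio of the two means estimates your excess. Don't rescale your old data using my rough figure, because it is not a universal correction.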